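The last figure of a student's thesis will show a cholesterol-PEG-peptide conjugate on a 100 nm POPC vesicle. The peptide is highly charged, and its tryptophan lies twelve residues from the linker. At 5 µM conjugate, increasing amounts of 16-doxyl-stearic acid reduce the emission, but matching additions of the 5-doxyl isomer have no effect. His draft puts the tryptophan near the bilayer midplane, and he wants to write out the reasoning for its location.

Redraw the tryptophan at the surface, captioned as a working model with depth not determined, until its accessibility has been measured.

The midplane drawing assumes that each label occupies one level. Yet the flexible chain can carry 16-doxyl toward the headgroups, so its quenching is compatible with locations 1–2 nm apart. True burial also usually predicts some 5-doxyl response, which is missing. This snorkeling account is likely but not demonstrated, so check that the 5-doxyl actually reached the membrane.

Next, derive predictions that differ between the locations. A residue in the core is hidden from dissolved acrylamide. Its Stern–Volmer slope, from unquenched over quenched intensity versus acrylamide concentration, should collapse when vesicles are added, and its spectrum should move to shorter wavelengths. An exposed residue should keep most of that slope and emit near 350 nm. Test both predictions with 290 nm excitation, alongside untagged peptide.

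Finally, exposure implies a surface location only for bound molecules. Establish binding through a saturating change in the 455/525 nm excitation ratio of di-8-ANEPPS vesicles, reading emission at 670 nm.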